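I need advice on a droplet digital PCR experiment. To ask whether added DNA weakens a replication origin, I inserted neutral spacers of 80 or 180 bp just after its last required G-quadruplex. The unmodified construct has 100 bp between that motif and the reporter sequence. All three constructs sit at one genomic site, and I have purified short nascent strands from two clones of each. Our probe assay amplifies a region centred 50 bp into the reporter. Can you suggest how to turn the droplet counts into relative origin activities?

Most people would run the existing assay on everything and trust the absolute counts. However, your spacers push its target from 150 bp to 230 and 330 bp beyond the G-quadruplex. Droplets count molecules covering that target, and coverage varies across the initiation peak even when strands are a kilobase long. An unchanged origin could appear to lose about half its activity simply by being read farther out.

The main remedy is to give each construct an assay at the same distance.

1. Number positions from the 3′ end of the last required motif, moving downstream along the G-rich strand.
2. Adopt a common distance, D, that gives an insert-specific target in every line. For your series, 330 bp fits.
3. Calculate D − L, where L is the length between motif and reporter. Your lengths are 100, 180 and 280 bp, so the amplicon midpoints belong 230, 150 and 50 bp into the reporter. Stay within about 20 bp. The existing assay serves the longest construct.
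4. Check and calibrate every assay on genomic DNA from the matching line. Digital counting is less sensitive to efficiency, but assays can still differ in detection.
5. Divide the nascent strand concentration by the genomic concentration for each target, then divide by the same ratio for a strong endogenous origin in that preparation. This accounts for copy number. Assay background about 5 kb away too.
6. Apply all three assays to both clones of every construct, and plot activity against motif distance. Superimposed profiles suggest that the spacers leave strength unchanged. Consistently lower values at several equal distances support weakening.

A displaced or wider profile would mean that initiation may no longer be tied to the motifs, and no single assay should then decide the ranking. Replication timing can help, although it can change independently of nascent strand signal. The size of the distance effect is poorly established, so take it from your profiles and avoid a blanket correction.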